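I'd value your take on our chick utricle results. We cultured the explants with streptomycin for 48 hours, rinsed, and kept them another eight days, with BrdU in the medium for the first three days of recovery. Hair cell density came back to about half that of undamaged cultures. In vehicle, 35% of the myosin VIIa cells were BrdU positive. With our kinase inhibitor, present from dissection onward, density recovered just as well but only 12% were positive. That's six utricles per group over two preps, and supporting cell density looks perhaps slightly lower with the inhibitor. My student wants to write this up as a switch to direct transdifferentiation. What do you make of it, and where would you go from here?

Transdifferentiation is plausible, but I'd first rule out protection. The inhibitor was present during streptomycin, so surviving hair cells could give you the same final density with fewer BrdU-positive cells.

Fix both groups at washout and two days later, and count hair cells. Also add the inhibitor only after washout. Equal killing, with the effect persisting on late addition, would exclude protection.

The other possibility is that division fell outside your labeling window. The inhibitor could have delayed it, or perhaps brought it forward, since precursors that finish S phase before washout give unlabeled hair cells. To cover both, add BrdU with the streptomycin and keep it in for all eight days of recovery.

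If the result holds, count Sox2-positive, myosin VIIa-negative supporting cells blind, since conversion without division should deplete them, and look early for BrdU-negative, Atoh1-positive transitional cells. Add a third prep too. For now, your student can claim only that fewer hair cells were labeled.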